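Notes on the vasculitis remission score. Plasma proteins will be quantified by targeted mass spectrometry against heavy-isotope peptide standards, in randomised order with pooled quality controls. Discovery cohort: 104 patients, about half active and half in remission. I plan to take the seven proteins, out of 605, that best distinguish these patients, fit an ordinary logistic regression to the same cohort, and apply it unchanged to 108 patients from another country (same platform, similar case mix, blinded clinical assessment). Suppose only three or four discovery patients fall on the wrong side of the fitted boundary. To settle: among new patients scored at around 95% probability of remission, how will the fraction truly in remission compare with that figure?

Your heavy standards and randomised run order should control most analytical drift. A shift between countries in plasma handling or treatment would not cancel against those standards, since it arises before they are added. It could move the scores either way, but with the same platform and similar case mix I would expect it to be secondary.

The larger difference is that the discovery patients chose the model and the new patients did not. Noise does not average out when you pick seven winners from 605, because you favour proteins whose noise happened to align with disease status. Fitting to the same patients then rewards that luck again. With only three or four misclassified, the data are also close to complete separation, where ordinary logistic regression gives inflated, unstable coefficients. Both effects push probabilities towards the extremes, even if the proteins are real markers.

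For 95% to hold, the fitted log-odds would have to carry over at nearly full strength. A score of 95% is a log-odds of about 2.9. If only a third to a half of that survives, a rough but plausible range here, the true probability is about 73–81%.

Expect the fraction truly in remission to be clearly below 95%, perhaps 70–85%, even if the score still ranks patients well. Use penalised regression, and estimate the remaining overconfidence by cross-validation that repeats protein selection within every fold. Then lock the model and report its calibration slope and intercept across all 108 new patients, since few will score near 95%.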